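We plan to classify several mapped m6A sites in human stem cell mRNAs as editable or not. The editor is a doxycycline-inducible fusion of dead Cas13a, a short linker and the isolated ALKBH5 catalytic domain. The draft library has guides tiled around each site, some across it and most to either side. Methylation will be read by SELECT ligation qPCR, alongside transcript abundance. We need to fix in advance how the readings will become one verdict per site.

Averaging all guides at a site could label an editable adenosine as uneditable. With this editor, guides that cover the base can work while their neighbours do nothing, so the average would dilute a real effect. Direct evidence comes from SOX2 in human embryonic stem cells, and support elsewhere is indirect. We will therefore examine placement at every site.

1. We will analyse covering and flanking guides separately. Each site must have two covering spacers, since the best register is unknown. One will be complementary to −14 through +13, with the adenosine at 0.
2. After 48 hours of induction, we will divide SELECT product by target transcript abundance. An increase indicates less methylation, but its percentage is not the fraction removed.
3. We will compare each guide with uninduced cells, a non-targeting guide and the same guide with the inactive H204A fusion.
4. We will claim a narrow editing window only if RIP-qPCR shows that the failed guides bind.

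A site will count as editable when a guide raises normalised product beyond all three controls. Sites with only negative flanking guides will remain unclassified until covering guides are tested.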